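A yeast biologist would assume that a protein missing from pelleted stress granules was never in them, particularly if the standard markers came down. Yet a protein can form visible foci in mildly heated cells and show pellet enrichment only if crosslinked before lysis. Its attachment probably fails in the extract.

My other reading concerned rice leaves, which are fixed and soaked in clearing solution to make them transparent. Some fluorescent reporters fade along the way, possibly because too little fixative gets in, and positive cells go uncounted. The mechanisms may differ, but in both cases preparation erases something that was there.

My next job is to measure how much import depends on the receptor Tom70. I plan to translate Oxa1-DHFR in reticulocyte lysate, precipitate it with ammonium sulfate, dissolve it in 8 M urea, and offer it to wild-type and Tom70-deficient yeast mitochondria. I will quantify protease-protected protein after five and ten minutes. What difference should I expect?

I too have a rough preparation standing between the sample and the measurement, and delicate attachments may not last through it. Precipitation and urea correspond to lysis or clearing. My vulnerable component is probably the co-chaperone TOMM34, which binds the Oxa1 presequence in lysate and assists import partly through Tom70. I expect depressed wild-type import, and suspect that the gap between strains will shrink, so I could underrate the receptor.

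Fixation is no answer for me, since the precursor must remain free to cross membranes. This treatment lowers import with the strong Oxa1 presequence, so I will leave the protein in undiluted lysate. I will add it last, at 1% by volume, to 50 µg of mitochondria prewarmed to 30°C with ATP and NADH, both at 2 mM. A denatured portion of the same translation, tested on both strains, should show whether the gap really narrows.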